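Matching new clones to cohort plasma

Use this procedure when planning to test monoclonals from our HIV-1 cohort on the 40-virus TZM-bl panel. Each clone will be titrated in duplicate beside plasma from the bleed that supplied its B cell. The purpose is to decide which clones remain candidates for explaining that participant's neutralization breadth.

1. Run an irrelevant antibody and weak neutralizers at the clone's concentrations. Small effects cannot be judged without them.

2. Never drop a clone before viewing its curves on plasma-sensitive viruses. An antibody can track plasma while plateauing under 50% on most, which IC50 records as resistance.

3. Retest rising curves at higher doses and flat, elevated curves at lower doses, to locate any plateau. Leave curves matching the irrelevant control as resistant.

4. If curves rise and flatten between 20% and 50%, clearly above control, score all 40 viruses at absolute IC20. Use 20% inhibition, never 20% of the maximum, so that every virus faces one threshold. Also record maximum inhibition, IC50 and IC80.

5. Distrust calls where the irrelevant antibody reaches 20%, and confirm that weak neutralizers stay narrow. Background can otherwise pass for breadth.

6. Compare calls with plasma (positive at ID50 beyond 1:100) and calculate Spearman's correlation of IC20 with ID50. Tracking gives overlap and a strongly negative value.

7. Treat tracking clones as likely to share the dominant specificity. Because antibodies to another site could favour the same strains, retain these clones and continue mapping.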